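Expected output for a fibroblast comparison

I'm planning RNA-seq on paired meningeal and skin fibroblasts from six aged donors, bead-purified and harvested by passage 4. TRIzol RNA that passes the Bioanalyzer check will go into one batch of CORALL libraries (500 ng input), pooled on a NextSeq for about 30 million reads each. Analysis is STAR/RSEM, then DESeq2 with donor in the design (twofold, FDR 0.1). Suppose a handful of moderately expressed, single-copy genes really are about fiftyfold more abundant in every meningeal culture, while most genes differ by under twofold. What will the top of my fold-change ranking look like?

Let's start with what we count: cDNA fragments assigned to each gene, reflecting its share of the RNA multiplied by how efficiently we capture and map it. When we compare a gene with itself across tissues, that efficiency largely cancels.

Could preparation or mapping fake the biggest differences? We would need a bias of tens of fold that follows tissue across six donors. With intact RNA, 500 ng input and one pooled batch, we expect residual biases mostly well below twofold. Single-copy genes map with little ambiguity, pairing cancels inherited sequence differences, and the largely unchanged majority anchors normalisation. If there were no real differences, we would see well-measured genes clustered near zero, with scatter among the barely detected ones.

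That scatter is our other concern, since a few reads against none can give a large raw ratio. Our genes have much firmer support. As a rough illustration, with the usual rRNA depletion or poly(A) selection, 1,000 counts against 20 in each pair is easily measured. Sporadic low-count genes will mostly fail the FDR threshold or drop down once we shrink the fold changes.

So we should see your handful of genes at or very near the top, at log2 fold changes of roughly 5 to 6 (fiftyfold is 5.6), higher in all six meningeal cultures and with very small adjusted p-values. If we filter near-zero counts and rank on shrunken estimates, they will stand well clear of the bulk between −1 and +1, and we can read them as real differences in RNA abundance.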